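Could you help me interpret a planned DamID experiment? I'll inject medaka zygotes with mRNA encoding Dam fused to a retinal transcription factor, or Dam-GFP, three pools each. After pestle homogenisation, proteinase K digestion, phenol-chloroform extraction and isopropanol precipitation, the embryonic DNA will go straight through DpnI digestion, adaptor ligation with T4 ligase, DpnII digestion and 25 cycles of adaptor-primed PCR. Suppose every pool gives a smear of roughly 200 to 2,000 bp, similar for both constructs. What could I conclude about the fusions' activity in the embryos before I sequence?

A smear is what successful DamID looks like, because DpnI cuts methylated GATC sites and leaves blunt ends for the adaptors. However, T4 ligase will accept any blunt, phosphorylated end. Grinding and extraction break DNA, dying embryonic cells add more fragments, and nothing in your protocol dephosphorylates those ends.

Could they give a visible product? DpnII removes fragments containing an unmethylated GATC, which suppresses much of the background, but pieces lacking that site survive, and many will be a few hundred base pairs long. Twenty-five cycles can amplify even a tiny amount into an overlapping smear. Both constructs share this background, so their similarity offers no reassurance.

Process each pool with and without DpnI, and include uninjected embryos. If background appears, digest with DpnII and treat with phosphatase first, inactivate or remove the enzymes, and only then cut with DpnI and ligate.

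As planned, you couldn't conclude that either fusion was active. You need a smear that depends on both DpnI and the injected mRNA before you sequence.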